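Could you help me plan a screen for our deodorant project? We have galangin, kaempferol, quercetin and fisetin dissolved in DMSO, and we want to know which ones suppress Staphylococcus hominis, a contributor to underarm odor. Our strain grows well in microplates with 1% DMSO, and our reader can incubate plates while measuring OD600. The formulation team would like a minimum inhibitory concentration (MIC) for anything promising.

Most people would begin with one strong dose and drop whatever allows growth. That could lose your best ingredient. In the related S. aureus, certain flavonols stop growth at their MIC yet permit it at double or quadruple that amount. Others require a lot of compound, or kill with no rebound. Findings vary between laboratories and may not carry over to your species, so let your own plates decide.

1. Above all, give each compound its own twofold series from 8 to 512 µg/mL and examine every well. Keep DMSO at 1% throughout.
2. Include matching compound blanks without bacteria. For each dose, calculate percent inhibition as 100 × [1 − (test − compound blank)/(DMSO control − medium blank)].
3. Keep anything reaching about 50% at any dose. Do not average across doses.
4. Retest those candidates from 2 to 512 µg/mL, going lower if the bottom well is inhibited. Hourly readings over 24 hours will expose temporary suppression.

Send the formulators the lowest concentration that repeatedly prevents growth, and flag any higher concentrations that allow it.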